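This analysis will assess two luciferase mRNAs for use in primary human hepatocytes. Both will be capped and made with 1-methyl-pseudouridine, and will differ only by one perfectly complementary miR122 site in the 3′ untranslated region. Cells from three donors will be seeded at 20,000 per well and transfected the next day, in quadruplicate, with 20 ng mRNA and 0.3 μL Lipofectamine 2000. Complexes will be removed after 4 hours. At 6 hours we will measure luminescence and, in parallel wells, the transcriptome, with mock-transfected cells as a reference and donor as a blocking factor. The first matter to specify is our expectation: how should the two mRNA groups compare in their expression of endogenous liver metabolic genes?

Let's follow a hepatocyte through the six hours. It takes up lipid complexes, holds most of their cargo in endosomes, and gradually releases a little into the cytosol. There, Argonaute loaded with miR122 finds the perfect site, cuts the transcript and lets go. Could that distract enough miR122 to release its natural targets?

We can size this roughly. Twenty nanograms of a 2 kb mRNA is about 20 billion molecules, or a million offered per cell. If around one percent reaches the cytosol, we have ten thousand sites arriving over hours, against roughly a hundred thousand miR122 molecules. Derepression would need sustained competition comparable to the large existing pool of natural sites, and ours are destroyed as they are recognized. Target-directed microRNA decay is also unlikely to matter much, since it favours centrally mismatched sites that resist cutting. Even slight derepression would have little time to change mRNA levels.

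Meanwhile, our cell is adapting to culture and may respond to the lipid or residual double-stranded RNA. That could move metabolic genes, but both groups share the plating, dose, chemistry and handling, and one-day-old hepatocytes still contain abundant miR122.

We should therefore expect essentially the same expression of endogenous liver metabolic genes in both mRNA groups, including miR122 targets such as ALDOA. Any transfection-related differences from mock should be largely shared. The clear difference should be lower luminescence, and probably less intact luciferase mRNA, with the miR122 site.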